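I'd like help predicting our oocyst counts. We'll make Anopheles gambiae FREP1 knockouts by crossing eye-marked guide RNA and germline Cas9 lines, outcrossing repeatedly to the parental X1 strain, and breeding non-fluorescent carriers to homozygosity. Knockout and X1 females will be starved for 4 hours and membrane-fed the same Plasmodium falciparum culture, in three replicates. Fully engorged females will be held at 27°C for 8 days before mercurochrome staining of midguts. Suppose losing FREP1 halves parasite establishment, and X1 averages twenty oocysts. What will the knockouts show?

I start with half of twenty, then ask whether anything besides establishment would separate these two groups of mosquitoes.

Feeding comes to mind first, because a knockout could be less vigorous and less willing to feed. If unfed or partly fed females were included, their lower parasite intake would exaggerate the protection. Here only fully engorged females are kept, so reluctance to feed mainly reduces the number available. Engorged knockouts could still take smaller meals if they are smaller insects, but getting five oocysts instead of ten would require roughly half the intake. I have no reason to expect a difference that large, and wing lengths or meal haemoglobin would check it.

Next I consider survival to day eight. Knockouts might die more often after feeding, but that would substantially shift the mean only if death depended strongly on parasite burden. At around ten to twenty oocysts, I would expect little such selection, so extra deaths would mostly leave fewer midguts to score.

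I also wonder about genetic background, which can affect susceptibility. Repeated outcrossing to X1 removes most unrelated variation and unlinked off-target mutations, while choosing non-fluorescent carriers removes the marked transgenes. Some DNA linked to FREP1 will remain, but nothing here suggests it carries a second large effect.

I therefore expect the knockouts to average about ten oocysts per midgut, against twenty in X1. Day eight at 27°C is suitable for counting them with mercurochrome. Individual counts will be widely scattered, and absolute means may vary between feeds, but the knockout-to-X1 ratio should be near one half. Most knockouts should still be infected, with somewhat more zero counts, so prevalence will fall much less than mean oocyst number.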